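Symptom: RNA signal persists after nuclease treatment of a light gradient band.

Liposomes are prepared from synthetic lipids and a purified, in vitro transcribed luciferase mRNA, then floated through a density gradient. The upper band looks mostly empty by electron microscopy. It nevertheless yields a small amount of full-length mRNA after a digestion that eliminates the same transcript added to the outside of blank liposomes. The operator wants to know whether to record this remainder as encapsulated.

Explanation: Surviving a nuclease shows that RNA was shielded, without identifying what shielded it. In material harvested from cells, cellular complexes can share a band with the particles and may contribute most of the resistant RNA when loading is low. Such samples must be judged against the equivalent fraction from particle-free cells taken through every step.

This formulation contains only synthetic lipid and a purified transcript made in vitro. There is no cellular material to accompany the liposomes, and RNA on their outer surface is already known to be digested. The straightforward reading is correct, and no cell-derived control is called for.

Action: Record the remainder as encapsulated. Stop the nuclease before opening the vesicles, extract the RNA and quantify it against a standard curve. Scale the result to the whole band, divide by the amount of mRNA originally added and multiply by 100 to obtain the percentage encapsulated in that band. The hollow appearance is compatible with this result, since sparse RNA is hard to see and many vesicles may contain none.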